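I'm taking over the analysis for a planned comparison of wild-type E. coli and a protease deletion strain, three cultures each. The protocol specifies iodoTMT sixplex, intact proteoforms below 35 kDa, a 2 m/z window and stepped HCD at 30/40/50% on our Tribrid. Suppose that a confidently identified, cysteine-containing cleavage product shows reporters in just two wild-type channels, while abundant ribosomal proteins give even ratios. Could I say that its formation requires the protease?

I'd be using the strength of one signal to vouch for the absence of another. That is unsafe whenever the second is harder to produce, since conditions ample for the first may leave it flickering around the detection limit.

My confidence would come from backbone fragments, but my biological claim would rest on missing reporters. Two weak peaks could land in wild-type channels by chance, and I would have invented a protease product. The blank third wild-type channel would already hint at this. Even ribosomal ratios would only vouch for the proteins that gave them.

So I couldn't say it. Whole proteoforms need far stronger activation to free iodoTMT reporters than to reveal their sequence, and under this protocol about three in four cysteine-containing identifications may have gaps. I'll ask for two scans per precursor, 25% CID to identify and 80% HCD to quantify. That should about double the usable set, while still completing only some 60%. I'll calculate ratios where all six reporters are present, and list this product as unquantified if its gaps persist.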